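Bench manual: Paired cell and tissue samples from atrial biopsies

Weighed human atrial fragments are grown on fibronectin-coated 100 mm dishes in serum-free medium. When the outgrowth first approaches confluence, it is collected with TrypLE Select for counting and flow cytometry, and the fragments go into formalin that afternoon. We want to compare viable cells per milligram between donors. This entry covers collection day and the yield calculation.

Use the standard harvest. Extra surface treatment matters when explants must produce another round of outgrowth in serum-free medium. TrypLE can leave the dish poorly adhesive, probably by removing fibronectin, so such dishes should receive 10 µg/mL fibronectin after each collection. Here the fragments are fixed the same day. Every cell being counted grew before the enzyme touched the coating, and nothing needs to attach afterward, so recoating would serve no purpose.

1. Inspect and photograph each dish, and record the days since plating. Differences in confluence or culture time could otherwise be mistaken for differences between donors.
2. Remove the medium and rinse with calcium- and magnesium-free saline. This clears debris and reduces the ions that support cell attachment.
3. Cover the surface with 1× TrypLE Select and incubate at 37°C until the outgrowth lifts, up to about seven or eight minutes. Check under the microscope, because cells left attached will lower the measured yield.
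4. Dilute with medium and transfer the suspension to a tube. Pipette away from the fragments to keep them intact for histology.
5. Rinse the dish gently and add the rinse to the same tube. This recovers loose cells that would otherwise be missed.
6. Transfer the fragments to labeled formalin containers in the fume hood, so that they are preserved before they can dry. Discard the dish as biological waste.
7. Pellet the cells, resuspend them in a known volume and count with a viability dye. Mix just before sampling, because cells settle quickly. Take the remainder for staining.
8. Multiply viable cells per milliliter by the suspension volume in milliliters, then divide by the milligrams of tissue plated. This adjusts for unequal biopsy sizes.

Report the result as first-harvest yield and compare donors as planned.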